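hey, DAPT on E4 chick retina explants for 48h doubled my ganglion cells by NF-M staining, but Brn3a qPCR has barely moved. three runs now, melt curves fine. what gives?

Both results could be right. My best bet is that DAPT has produced extra young neurons of several types. In embryonic chick retina, precursors of every neuronal class transiently express NF-M, and neither shape nor vitreal position identifies the ganglion cells. I'd consider these in order:

1. The extra cells include other neurons. Co-stain spare sections for Islet1 and Prox1, and count Islet1 positive, Prox1 negative nuclei to exclude horizontal cells. Early cholinergic amacrine cells pass that test too, and DAPT may bring them forward, so exclude choline acetyltransferase positive cells or cross-check with Brn3a staining.
2. They are immature or Brn3a negative ganglion cells. Brn3a comes later than NF-M and only in a subset. Another 24 hours in culture may let it catch up, although ganglion cells increasingly die in explants.
3. The count overstates the increase. DAPT depletes progenitors and shrinks explants, which can raise density, and extra neurites make NF-M cells easy to overcount. Count against DAPI, and check total cells per explant.
4. The qPCR is hiding a change. Suspect this if the fraction of Brn3a positive nuclei has doubled. Clean melt curves don't exclude genomic DNA or a shifting reference gene, so check no-RT controls, primer efficiency and a second reference.

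Meanwhile, run NF-M, Isl1 and Brn3b on your existing cDNA, plus Hes5, which should fall. Add visinin, Prox1 and AP2α for other lineages. A rise in Brn3b supports more ganglion cells, but NF-M and Isl1 can rise without them. Call them NF-M positive neurons until a more specific count agrees.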